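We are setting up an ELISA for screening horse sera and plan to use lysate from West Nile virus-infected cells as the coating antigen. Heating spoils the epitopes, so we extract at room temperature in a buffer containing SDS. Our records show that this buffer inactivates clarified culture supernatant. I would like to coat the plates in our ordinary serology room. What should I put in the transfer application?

Test the buffer on infected cells first, at your maximum cell number and minimum volume. Supernatant records and detergent strength cannot vouch for lysates. With hantaviruses, unheated 1% SDS works on free particles but leaves monolayers infectious, whereas milder 0.5% NP-40 can clear detectable infectivity. That ranking may not hold for your virus.

Strip out the reagent, passage the material on fresh cells, and assay for infectious virus. Include saline-treated infected cells and spiked, processed uninfected lysate to prove that survivors would show. Apply only if both controls grow and no treated replicate does.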